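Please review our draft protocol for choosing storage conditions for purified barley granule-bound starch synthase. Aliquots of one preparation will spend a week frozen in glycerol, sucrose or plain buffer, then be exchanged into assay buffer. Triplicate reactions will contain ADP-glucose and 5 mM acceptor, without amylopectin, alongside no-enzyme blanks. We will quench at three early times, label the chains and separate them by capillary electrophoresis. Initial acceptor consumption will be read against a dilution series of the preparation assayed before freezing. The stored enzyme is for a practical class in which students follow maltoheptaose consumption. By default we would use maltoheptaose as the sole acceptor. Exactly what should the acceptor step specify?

I need an acceptor that reveals which storage condition best preserves the activity the students will use. Granule-bound starch synthase normally works inside the starch granule, so my first concern is whether it will act on a small soluble chain without amylopectin. It does elongate malto-oligosaccharides using ADP-glucose, and maltoheptaose is long enough to serve. As I recall, amylopectin can raise its activity and processivity, so this assay might not describe how well stored enzyme makes amylose in a granule. The decision does not depend on that, because the class will follow maltoheptaose consumption too.

Next I consider whether consumption is a fair measure. An enzyme that adds many glucoses to one chain consumes less acceptor per transfer than one that releases the chain after each addition. That would matter if I wanted total glucosyl transfer, but loss of maltoheptaose is itself the quantity of interest. Elongated products can compete as acceptors, although early sampling limits this. I also have no need for 5 mM to be saturating, since every sample sees the same concentration and is read against the unfrozen dilution series.

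Glycerol or sucrose could affect the rate, but buffer exchange removes most of either, and sucrose has no reducing end to take up the usual label. A contaminating hydrolase could consume maltoheptaose, yet electrophoresis would show shorter chains, distinct from the longer synthase products. Those longer peaks also make modest consumption easier to recognise against a large substrate peak, and the no-enzyme blanks reveal any impurities already in the acceptor.

I see little risk that the default would select the wrong storage condition for this class, whereas adding other acceptors would move the test away from its purpose. The step should read: “Use maltoheptaose as the sole acceptor, at a final concentration of 5 mM and without amylopectin, in all reactions, blanks and the pre-freezing dilution series.”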